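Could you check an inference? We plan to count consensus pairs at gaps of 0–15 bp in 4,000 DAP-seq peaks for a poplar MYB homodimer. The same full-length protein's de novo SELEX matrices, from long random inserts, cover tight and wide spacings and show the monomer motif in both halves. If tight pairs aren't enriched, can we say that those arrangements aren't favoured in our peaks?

A negative from a single detector is only as good as its coverage of the target's forms. One oxidized form of the enzyme PTEN nearly vanishes from blots, probably because the antibody's recognition site is hidden. Consensus searches can similarly lose tight dimer sites, when one half takes on different base preferences.

Your SELEX matrices settle that concern. They were free to reveal a changed half in this very protein, and both halves match the monomer even at close spacing. The consensus therefore describes what you are seeking.

Count as planned, against a background preserving monomer abundance. If tight pairs show no enrichment, your conclusion is reasonable.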